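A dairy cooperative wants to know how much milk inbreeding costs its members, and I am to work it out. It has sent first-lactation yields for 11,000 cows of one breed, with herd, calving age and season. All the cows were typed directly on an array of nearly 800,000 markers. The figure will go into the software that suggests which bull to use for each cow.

What I need is a predictor that tracks homozygosity at the harmful loci. If those alleles are mostly rare, the chip will miss them, but long homozygous stretches inherited from a shared ancestor will reveal where they could pair up. That points to F_ROH, the genome fraction in those stretches.

Taking F_UNI from `--ibc` would be easier. However, coincidental homozygosity at common markers would flatten its slope to around var(F_ROH)/var(F_UNI) times the F_ROH slope, and the software would penalise close matings too lightly.

I'll filter the autosomal calls at 5% minor allele frequency and 3% missingness, leave them unpruned, and find runs of at least 1.5 Mb and 50 SNPs. Those thresholds were validated in people, so I must first see whether they recover known segments in simulated cattle genomes. Then I'll divide each cow's total by the bovine autosomal length and regress yield on it, accounting for herd, age, season, population structure and relatedness.

The evidence is not uniform, and popular bulls can make harmful alleles common, which could favour F_UNI. I'll fit the two jointly to check before sending a number.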